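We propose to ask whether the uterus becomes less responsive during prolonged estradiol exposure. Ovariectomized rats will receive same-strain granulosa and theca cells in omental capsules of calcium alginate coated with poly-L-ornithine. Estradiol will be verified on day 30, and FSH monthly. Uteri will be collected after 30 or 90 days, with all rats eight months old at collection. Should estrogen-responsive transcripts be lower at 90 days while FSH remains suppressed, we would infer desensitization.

Review: Ageing would be the customary objection, but the groups are the same age at collection.

My concern is that a smaller response is attributed to the target while the source is assumed constant. An implanted material can change over months and reduce what its cells deliver, and a weaker signal then mimics a less sensitive tissue. Here the day-90 uteri might be responding normally to less estradiol, and desensitization would be reported where none exists.

Suppressed FSH does not exclude this. Estradiol from these capsules can decrease from around day 40-60 with progesterone unchanged and gonadotropins still low, inhibin possibly helping to restrain FSH. Calcium gels do not behave this way in every laboratory, so the authors must determine whether theirs do.

Please measure estradiol weekly through day 90, with progesterone, against empty-capsule and ovary-intact controls. A fall in estradiol alone should direct suspicion to the gel, possibly its calcification, before luteinization. Consider a parallel strontium-crosslinked group with matching empty capsules, a remedy with modest support so far. Infer desensitization only if the transcripts decline in animals whose measured estradiol has held.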